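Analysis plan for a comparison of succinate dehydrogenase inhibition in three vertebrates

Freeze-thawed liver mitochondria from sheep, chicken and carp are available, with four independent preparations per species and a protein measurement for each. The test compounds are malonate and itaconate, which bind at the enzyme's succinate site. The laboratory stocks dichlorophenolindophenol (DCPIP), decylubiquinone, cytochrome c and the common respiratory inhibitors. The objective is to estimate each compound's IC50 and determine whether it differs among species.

The usual first choice is to follow DCPIP reduction with added decylubiquinone, and that choice is right here. It misleads when an inhibitor binds at the quinone site, as carboxamide fungicides do, because the added quinone competes and raises the IC50. Such compounds call for succinate:cytochrome c reductase on endogenous quinone, with a glycerol-3-phosphate control for complex III. Both of our compounds bind at the succinate site, so decylubiquinone does not compete with them. We will use the standard assay.

1. We will prepare 25 mM phosphate at pH 7.4 with 0.1 mM EDTA, 0.5 mM cyanide, 3 µM rotenone, 1 µM antimycin and 60 µM DCPIP, and run all reactions at 25 °C.

2. We will dilute the preparations to similar uninhibited activity, within the range where rate is proportional to the amount of sample.

3. We will preincubate with 1 mM succinate for ten minutes. Succinate does compete with these inhibitors, so its concentration will be identical throughout.

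4. We will add neutralized inhibitor or vehicle and incubate for five minutes. A preliminary range test will set about ten concentrations bracketing half inhibition, with salt-matched controls for the highest doses.

5. We will start with 50 µM decylubiquinone, keeping solvent equal, and record the initial linear absorbance decrease at 600 nm.

6. We will subtract the rate remaining with 20 mM malonate and fit v/v0 = 1/(1 + ([I]/IC50)^h) for each preparation, where v0 is the vehicle rate and h is the slope.

7. For each compound, we will compare log IC50 among species by analysis of variance, treating preparations as replicates, and report geometric means and species ratios with 95% confidence intervals.

Every IC50 will be quoted with its succinate concentration. The values will describe inhibition under these conditions and will not be presented as binding constants or as measures of effects in living animals.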